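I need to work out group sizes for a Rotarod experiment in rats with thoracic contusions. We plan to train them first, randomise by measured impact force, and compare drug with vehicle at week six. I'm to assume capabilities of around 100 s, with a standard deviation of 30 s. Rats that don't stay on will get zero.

Unequal injury severity is what people will ask about, but the randomisation addresses it.

I'm less happy assuming that capability always turns into a score. If a response has another necessary ingredient, capable subjects without it vanish among the failures. That's how proliferation screens lose T cells that kill tumours without measurably multiplying.

My other ingredient is trying. Sparse evidence suggests that a third to a half of trained rats may refuse after injury. With 40% refusing regardless of ability, 100 ± 30 s becomes 60 ± 54 s, and the group difference shrinks by 40%. I'd be badly underpowered.

So I'll record attempts apart from latency, and fix the rules before calculating. Forepaw grasp with effort, judged blind, counts as an attempt, even at zero seconds. Refusal after two rested retries is missing. Provisionally I'll divide the required number by 0.6, so twelve usable rats means twenty per group, and check participation in a pilot. Since refusal may reflect impairment, I'll also report it by group and reanalyse with refusals as zeros.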